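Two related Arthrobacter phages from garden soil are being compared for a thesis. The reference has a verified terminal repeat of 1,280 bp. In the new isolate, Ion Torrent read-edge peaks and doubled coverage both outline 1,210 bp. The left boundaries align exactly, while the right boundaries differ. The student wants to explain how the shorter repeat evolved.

Confirm both ends by run-off Sanger sequencing before explaining anything.

**How is that done?**
Read virion DNA outward from repeat primers 150–250 bp inside each boundary. The terminus precedes the untemplated A where signal roughly halves.

**Why might the shortening be false?**
Terminal DNA missing from a library displaces peak and coverage together, sometimes by about 75 bp, even with the opposite end exact. Evidence is sparse, so larger errors remain possible.

**What can the thesis claim meanwhile?**
The boundaries are approximate, 1,210 bp is a likely minimum, and evolutionary shortening is unproven.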